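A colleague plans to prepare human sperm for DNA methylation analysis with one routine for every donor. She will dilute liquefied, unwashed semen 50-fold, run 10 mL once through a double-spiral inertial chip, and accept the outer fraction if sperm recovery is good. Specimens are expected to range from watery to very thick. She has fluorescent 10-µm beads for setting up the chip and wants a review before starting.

She should recirculate the sperm fraction of every highly viscous specimen for about four passes, and assess carryover as well as yield. With such semen, most leukocyte-sized beads reach the outer outlet on the first pass even at 50-fold dilution. Because sperm focusing is unaffected, her acceptance rule would approve a fraction that had barely been cleaned.

The revised routine has five steps.

1. Grade each liquefied specimen by its dripping thread. Record low viscosity for up to 2 cm, intermediate for 2–4 cm, and high for more than 4 cm.

2. Check the setup with spare material from the thickest specimen. Add beads to it at working dilution and to plain medium, then give each one pass at the same flow. Far heavier bead carryover into the sperm outlet with semen exposes the problem.

3. Reconsider the starting volume. Four passes turn 50 mL into about 3 mL, so her 10 mL would end well under 1 mL. She must load enough to stay above the system's dead volume.

4. Run high-viscosity specimens at 2 mL/min per channel, discarding the inner output and returning the outer output until four passes are done. The first one or two will separate poorly, after which performance recovers. Most sperm are retained, and final bead removal is nearly complete, just short of what four passes give with low-viscosity semen.

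5. Keep the single pass for low-viscosity specimens. Intermediate ones also show the bead shift, but the rescue is established only at high viscosity, so she should try recirculation first and verify it with bead and sperm counts.

Bead clearance does not prove that real leukocytes leave unwashed semen in the same way, so she should inspect the final fractions for them before extracting DNA. With these changes she can begin, with four passes scheduled in advance for every thread over 4 cm.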